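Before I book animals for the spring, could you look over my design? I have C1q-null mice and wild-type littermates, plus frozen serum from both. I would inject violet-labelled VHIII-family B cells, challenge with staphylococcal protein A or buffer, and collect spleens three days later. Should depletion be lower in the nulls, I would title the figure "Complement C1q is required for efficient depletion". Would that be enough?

Thaw the sera first. Protein A needs host IgG to deplete these cells, and the weak response of C1q-null mice rises about twofold, to the wild-type level, when they receive human polyclonal IgG. Your title would therefore claim too much.

Measure total IgG, subclasses and protein A-binding IgG by immunoassay. Mouse subclasses differ enormously in supporting depletion, so equal totals won't settle this. If everything matches, go to C1q add-back or acute blockade.

Otherwise, book protein A and buffer groups for both genotypes, with and without 1 mg of human polyclonal IgG given intraperitoneally 24 hours before the cells. Don't use monoclonal VHIII-family IgG2a, because the challenge can then kill quickly. Give 1 mg of endotoxin-free protein A intraperitoneally four hours after transfer, and count splenic targets 72 hours later. Within each genotype and IgG condition, compute 1 − (treated recovery / mean buffer recovery).

A remaining gap sends you to add-back or blockade. A closed gap could still hide a contribution from C1q, so title that figure "C1q is not required when human polyclonal IgG is supplied".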